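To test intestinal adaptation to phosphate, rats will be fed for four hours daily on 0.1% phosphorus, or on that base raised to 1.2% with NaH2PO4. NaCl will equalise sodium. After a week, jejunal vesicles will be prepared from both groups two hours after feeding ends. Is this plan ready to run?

Model answer: Unequal time since eating is the usual concern, but the sampling interval is fixed. However, one addition changes two conditions, and an effect of either will be assigned to the one named. Similarly, calcium can seem to regulate a transporter in artificial vesicles when magnesium works equally well, probably because either stabilises the membrane.

Here the second condition is acidity, which NaCl leaves unmatched. On this schedule, acidic high-phosphate food can raise uptake while pH-matched food lowers it, so adaptation could be read backwards. Results between laboratories are mixed, and acidity is not the proven cause.

The plan first needs pH-matched diets. Start from 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, bring blend and base to pH 7.2 in identical slurries, and balance sodium and potassium. Run the acidic diet alongside as a check, attributing a rise to phosphate only if it survives matching.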